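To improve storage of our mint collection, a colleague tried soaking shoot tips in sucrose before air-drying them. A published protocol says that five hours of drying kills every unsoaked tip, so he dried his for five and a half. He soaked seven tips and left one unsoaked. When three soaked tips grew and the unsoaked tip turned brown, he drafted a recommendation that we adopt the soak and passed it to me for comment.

These counts cannot tell us whether soaking helps. Five of the eight tips died, so even if sucrose did nothing, the lone control had a five-in-eight chance of being among them. That is the one-sided Fisher p-value, about 0.63.

His recommendation therefore depends entirely on the protocol's claim. He should find the number of unsoaked tips, n, behind it and calculate 1 − 0.05^(1/n), the 95% upper limit on their survival. A single tip gives 95%, and it takes about thirty to reach 10%. The extra half hour proves little, since our humidity and tip size may differ.

I advised a repeat designed on the expectation that some unsoaked tips will grow. For 80% power, he needs about 16p(1 − p)/d² + 2/d tips per group, where p is mean survival and d is the gap. Planning for 30% against 70% gives 30 each. He should assign them randomly, dry them together, and compare survival and a preselected injury score between the groups before recommending anything.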